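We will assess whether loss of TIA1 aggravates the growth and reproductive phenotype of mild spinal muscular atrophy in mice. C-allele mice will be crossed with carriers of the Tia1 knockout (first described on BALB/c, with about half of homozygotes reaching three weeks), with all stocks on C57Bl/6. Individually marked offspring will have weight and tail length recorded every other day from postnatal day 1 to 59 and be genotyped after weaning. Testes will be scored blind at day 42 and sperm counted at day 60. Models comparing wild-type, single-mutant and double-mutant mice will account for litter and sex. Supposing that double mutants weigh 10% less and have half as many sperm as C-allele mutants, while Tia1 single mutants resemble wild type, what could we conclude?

Let's start with who gets counted, since we genotype after weaning. If the BALB/c losses carried over, twenty expected knockouts would become roughly ten. But such lethality depends on background, so we can't assume that rate on C57Bl/6. Marking from day 1 reveals postnatal deaths, and Mendelian ratios would reveal a large earlier loss.

Could selection manufacture our result? With a rough weight spread of 10%, losing the entire heavier half would lower the mean by only about 8%. We would need death to remove the biggest, potentially most fertile double mutants while leaving Tia1 single mutants looking normal. Losing the frailest is far likelier, and that would make us underestimate the aggravation.

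Could the sperm deficit simply reflect smaller mice? Proportional scaling predicts roughly 10% fewer sperm, against the observed 50%. Delayed maturation could contribute at day 60, and the day-42 histology helps distinguish that from degeneration, but either is a worse phenotype.

We can conclude that TIA1 loss aggravates the growth and male reproductive phenotype of C-allele mice on this background. Because the knockout alone has little effect, this supports a genetic interaction, which we would estimate with the model's interaction term. It doesn't yet establish reduced fertility or altered SMN2 splicing.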